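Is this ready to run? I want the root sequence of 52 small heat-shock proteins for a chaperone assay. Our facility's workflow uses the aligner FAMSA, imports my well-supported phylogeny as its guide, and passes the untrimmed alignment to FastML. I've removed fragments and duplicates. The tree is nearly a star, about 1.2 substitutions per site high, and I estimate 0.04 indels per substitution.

Best answer: One step replaces a program's own working estimate with something truer. That sounds harmless, but an approximate algorithm doesn't necessarily turn truer input into uniformly better output. The effect can depend on both the program and the part of the result you read.

Guide trees are such a case, at least in simulations of divergent, indel-rich families with your tree shape. The real phylogeny helps PRANK at every depth and hardly affects MUSCLE. With PAGAN and Clustal Omega, it helps most nodes and damages those around the root. No one has shown why, so I can't tell you which group FAMSA belongs to. If it's the last, the import would degrade the only protein you mean to make, and poor chaperone activity could be an artefact.

I'd add a check first. Simulate families on your tree at your indel rate, and run the workflow with and without the import, giving FastML the trusted tree both times. Compare each reconstructed root with the known one, counting mismatches, missing residues and extra residues. Don't average over nodes, which would hide the failure you're looking for.

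Put MAFFT L-INS-i (`--localpair --maxiterate 1000`) through the same test, since it tends to outdo even phylogeny-aware tools on the deepest ancestors. If you have no time to simulate, use that as your main alignment, make another with tree-guided PRANK, and flag every place where the two roots conflict.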